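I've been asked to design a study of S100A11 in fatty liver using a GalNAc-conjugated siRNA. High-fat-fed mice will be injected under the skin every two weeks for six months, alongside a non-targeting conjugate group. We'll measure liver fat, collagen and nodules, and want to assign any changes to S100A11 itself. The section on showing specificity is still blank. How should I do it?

This is chronic depletion of one member of a protein family, so specificity has two meanings. The reagent may hit only its intended message, while the tissue, deprived of that product for months, loses another protein as well. Sequence searches and transcript panels address the first meaning and can miss the second entirely.

With AAV8-shRNA in Pten-deficient liver, extended S100A11 knockdown can partly deplete S100A10 protein, unnoticed by early qPCR or a few days of cell culture. Nobody knows why, so I can only suspect it with a conjugate. If it happens, I might overrate S100A11's role in scarring and miss protection against tumors, because silencing S100A10 lessens fibrosis but promotes tumors in fatty liver. For fat, laboratories report opposite effects, so I'd have to find the direction myself.

The section will therefore specify protein measurements in dosed animals. At one month I'll take eight livers per group and split each between western blot and RT-qPCR, measuring S100A11 and S100A10 in both, with antibodies that don't cross-react. The six-month livers get the same assays.

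Should S100A10 protein decline, we'll add a conjugate against S100A10 alone, titrated to a matching loss, and score fat, collagen, nodule number and nodule volume. Before assigning the outcomes to S100A11 in that case, we'll need to see them persist with S100A10 restored to control levels.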